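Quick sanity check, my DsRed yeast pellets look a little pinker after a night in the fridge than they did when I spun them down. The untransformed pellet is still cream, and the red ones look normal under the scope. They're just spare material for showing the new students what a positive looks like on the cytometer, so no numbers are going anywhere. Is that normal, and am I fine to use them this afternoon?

Yes, that's normal, and they're fine to use this afternoon. DsRed matures slowly, so protein made before you harvested carried on forming its red chromophore overnight, even in the cold. The cream control and normal-looking cells fit with that, and if anything you'll have a slightly brighter positive.

Resuspend a little of each pellet in PBS at about 10^6 to 10^7 cells per mL, which is roughly an OD600 of 0.1 to 0.3. Vortex well, since yeast get clumpy after sitting as a pellet, and pass them through a cell strainer if you can see any bits.

Use the 561 nm laser with a filter around 585/15 if you have one, although 488 nm with the PE channel also works for DsRed. Run the untransformed cells first to set your gates, then check that the positives are on scale and lower the voltage if needed. Some dim cells in the red sample are common, especially if the construct is on a plasmid.

For the demonstration, a third tube with the two mixed about equally is handy, because the students can see both peaks on one histogram. Keep a bit of each pellet to show them too, so they can connect the colour with the plot.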